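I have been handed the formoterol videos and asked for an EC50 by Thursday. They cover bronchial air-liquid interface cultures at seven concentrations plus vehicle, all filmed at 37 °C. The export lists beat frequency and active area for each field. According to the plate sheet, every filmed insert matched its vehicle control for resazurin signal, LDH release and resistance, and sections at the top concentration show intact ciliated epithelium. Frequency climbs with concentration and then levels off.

Can I take that climb at face value? I would doubt it if the upper concentrations were killing the tissue. Frequency and active area come from the same pixel fluctuations, so a largely dead culture can give convincing values for both. In that case I would have to remove destroyed inserts, identified by independent assays, before fitting either readout.

The plate sheet settles this. These very inserts have normal metabolism, no excess LDH leakage and intact barriers throughout the range, and the histology agrees. There is no destroyed tissue to remove, so the ordinary analysis applies.

I will accept frequency from fields with visible beating and active area above the noise floor, then average the fields within each insert, since the insert is my replicate. After expressing each value relative to its matched vehicle, I will fit a four-parameter logistic curve against log concentration and report the EC50 with its confidence interval. Active area can go in a second panel. I am reading the rise as faster ciliary beating.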